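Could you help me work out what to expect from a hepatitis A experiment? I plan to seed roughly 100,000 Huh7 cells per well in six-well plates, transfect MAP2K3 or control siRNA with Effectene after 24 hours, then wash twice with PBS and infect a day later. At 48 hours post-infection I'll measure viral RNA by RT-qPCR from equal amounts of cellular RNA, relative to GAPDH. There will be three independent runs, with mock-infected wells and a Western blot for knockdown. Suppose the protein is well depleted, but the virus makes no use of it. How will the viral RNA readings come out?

If hepatitis A virus makes no use of MAP2K3, entry and replication should proceed normally in the depleted cells. You might wonder whether the siRNA could lower the signal anyway by slowing growth or killing some cells. However, you load equal amounts of RNA and normalise to GAPDH, so you are approximately measuring viral RNA per cell, and a smaller cell number largely cancels out. The remaining cells would have to be sick enough to support replication poorly. That is unlikely after three days without this kinase, whose role overlaps with that of MAP2K6, and any stress from Effectene is shared by the control wells.

Expect viral RNA to be about the same with both siRNAs, despite the clear knockdown on the blot. With the control set to 1, the MAP2K3 wells should also sit near 1, with normalised Ct differences of roughly half a cycle either way and no consistent direction across the three runs. Mock-infected wells should give no signal above background.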